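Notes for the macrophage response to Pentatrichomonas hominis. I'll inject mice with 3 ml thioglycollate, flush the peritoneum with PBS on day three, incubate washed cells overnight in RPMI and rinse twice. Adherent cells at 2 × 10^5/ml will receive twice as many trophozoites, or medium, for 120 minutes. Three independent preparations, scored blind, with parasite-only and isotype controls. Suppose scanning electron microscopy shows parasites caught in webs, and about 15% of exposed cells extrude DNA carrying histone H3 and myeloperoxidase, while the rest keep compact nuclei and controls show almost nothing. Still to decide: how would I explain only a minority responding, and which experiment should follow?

Your trap markers were established on neutrophils, where abundant myeloperoxidase makes the identification easy, so it is worth asking whether they carry over to these cells. Mature macrophages have much less of the enzyme, but thioglycollate recruits monocyte-derived cells that can retain it or acquire it by eating neutrophils. Positive staining is therefore plausible, although it does not establish lineage.

Could the responders simply be neutrophils? They would have to make up at least 15% of the final monolayer, even if every one responded. By day three the early neutrophil wave has largely subsided, and most of those remaining will die overnight or leave with the rinses. I would roughly expect a few percent at most, which is too little to explain your result.

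The method also assumes that extracellular DNA reflects active release. Trichomonads can damage host cells, and lysis could contribute. However, webs carrying both histone and myeloperoxidase after only two hours at a modest dose favor traps. Parasite DNA alone would not explain the myeloperoxidase, and your parasite-only control checks for cross-reactivity.

I would read this as extracellular trap formation by a subset of macrophages, for which 15% is unsurprising. Elicited cells differ in maturity and activation, motile parasites make uneven contact at two per cell, and 120 minutes captures only one moment of an asynchronous response. Next, run a live-imaging time course to about four hours at ratios of 1:1, 2:1 and 5:1, using an impermeant DNA dye, labeled parasites, and F4/80 and Ly6G staining to confirm the responders' identity. A fraction that rises with dose or time would indicate limited contact or delayed release, while a plateau despite sustained contact would indicate a responsive subset. You can then test mechanism with NADPH oxidase and PAD4 inhibitors, checking that they leave the parasites viable.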